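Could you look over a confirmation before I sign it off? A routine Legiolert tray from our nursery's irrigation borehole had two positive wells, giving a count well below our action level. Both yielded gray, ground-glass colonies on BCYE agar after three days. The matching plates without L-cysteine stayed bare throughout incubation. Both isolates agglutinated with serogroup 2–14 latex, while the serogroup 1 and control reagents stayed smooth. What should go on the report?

Report Legionella pneumophila, serogroup 2–14, at the tray's count, and file the plate and latex readings as usual.

These tests can mislead when typical colonies grow slowly and sparsely without cysteine and react with neither latex reagent. Some environmental L. pneumophila behave that way, so such isolates stay presumptive until mip qPCR or MALDI-MS identifies them. Your cysteine-free plates stayed bare, however, and the colony appearance and clean agglutination agree with that reading. There is no conflict to resolve, so your routine confirmation stands.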